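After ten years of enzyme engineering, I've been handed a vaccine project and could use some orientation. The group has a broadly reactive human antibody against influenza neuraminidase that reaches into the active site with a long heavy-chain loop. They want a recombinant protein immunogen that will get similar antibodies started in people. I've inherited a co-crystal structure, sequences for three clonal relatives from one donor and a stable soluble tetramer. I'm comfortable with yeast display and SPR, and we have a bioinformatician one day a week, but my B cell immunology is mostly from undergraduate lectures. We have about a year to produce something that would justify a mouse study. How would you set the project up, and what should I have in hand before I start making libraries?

I'd run this as germline targeting: engineering neuraminidase to bind the unmutated receptors of naive B cells that could mature into your antibody. The main risk is that the long loop, HCDR3, is largely created by random joining, so other people won't have your exact sequence. Before making libraries, you need evidence that similar precursors are common enough, and a panel of them to select against.

Spend the first two months defining the essential contacts from the structure and an alanine scan. Have your bioinformatician infer the clone's unmutated ancestor with IgBLAST and IgPhyML, keeping alternatives because three sequences leave the junction uncertain. Then search naive repertoires in Observed Antibody Space for loops with compatible length, contact motif and motif position. Around one precursor per million B cells in most donors, allowing for light chain pairing, is encouraging. If they are far rarer, add other published active-site antibodies as templates. If a residue is ambiguous where the loop's D and J gene segments join, search for that junction with the position left open and include an ancestor carrying the commonest residue across donors, since your donor's may be atypical.

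By month three, have the mature antibodies, ancestors and 20 to 40 versions carrying repertoire loops expressed and tested by SPR. Many won't bind, which is normal. Reserve a third for validation, since evolving against one antibody gives you a specialist, just as one substrate does.

Also confirm that yeast displays folded tetramer, using MUNANA activity and conformational antibodies. If it doesn't, use mammalian display. Check any inactivating mutation carefully, because catalytic residues are probably part of your epitope.

Use months four to nine for a mutational scan and combinatorial libraries. Start with the least mutated antibody that binds, then rotate through harder precursors while retaining mature antibody binding. Aim for monovalent affinities around 1 µM or better across several reserved precursors.

Finally, put the best designs on nanoparticles, and sort naive cells from several donors with matched epitope-knockout probes. Recovering the intended antibody class would justify mice. Arrange the model by month four, as ordinary mice rarely make such long loops and a precursor knock-in can take most of a year.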